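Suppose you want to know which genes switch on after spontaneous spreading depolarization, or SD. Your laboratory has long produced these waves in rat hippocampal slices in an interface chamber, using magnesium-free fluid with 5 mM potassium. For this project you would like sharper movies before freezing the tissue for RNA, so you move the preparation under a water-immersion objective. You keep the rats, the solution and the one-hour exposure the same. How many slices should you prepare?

That water-immersion objective tells a slice physiologist that your rat tissue is now submerged. Once it is, expect little or no spontaneous SD. Around three quarters of the slices will have seizure-like events, and if you freeze everything that fired, you will be profiling seizures under the wrong name. Cutting more slices is a poor remedy, and so is using weanlings or adding flow underneath.

Decide what you can give up. If you must keep rats and spontaneous events, return to the true interface chamber. If you need rats and the objective, apply focal potassium, accepting that you now study triggered SD. If you need the objective and spontaneous events, use mice and perfuse both surfaces. Ten such slices should yield about eight with SD, whereas perfusing only the top yields about two.

Treat those figures as provisional, since they reflect one laboratory's conditions, and run a pilot. Watch CA3 for the whole hour, and label a tube SD only after seeing a large negative DC shift with a slowly advancing optical front.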